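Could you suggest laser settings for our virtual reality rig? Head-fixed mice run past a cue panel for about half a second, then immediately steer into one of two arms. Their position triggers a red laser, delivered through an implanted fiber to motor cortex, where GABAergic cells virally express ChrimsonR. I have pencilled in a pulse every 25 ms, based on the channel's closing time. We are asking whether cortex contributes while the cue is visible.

Begin with pulses 100 ms apart (10 Hz, 2 ms, 2 mW). The circuit can recover much more slowly than the channel closes, so your faster train could suppress cortex during steering and mimic a cue effect. Support for this starting point is limited, so record awake mice at 5, 10, 20 and 40 Hz. Keep the slowest train that nearly abolishes firing, provided recovery takes only a small part of the steering period. Calibrate any additional region afresh, starting at 20 Hz for the superior colliculus.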